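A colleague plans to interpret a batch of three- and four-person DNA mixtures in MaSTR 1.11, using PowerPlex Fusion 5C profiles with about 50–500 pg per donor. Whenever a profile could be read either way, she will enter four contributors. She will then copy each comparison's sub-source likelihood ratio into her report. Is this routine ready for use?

Rounding the count up and quoting the Simple ("sub-source") ratio seems cautious, but it produces strong false inclusions. One extra contributor gives non-contributors values of about ten thousand to tens of billions, while their Overall ratios go no higher than roughly 1. Rounding down is no cure, because with one too few and nobody known, Overall excludes most genuine minor or equal donors. Trying both counts is a reasonable first response, though not a demonstrated fix for unknown samples. She should report Overall, run ambiguous profiles both ways, and disclose any changed conclusion.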